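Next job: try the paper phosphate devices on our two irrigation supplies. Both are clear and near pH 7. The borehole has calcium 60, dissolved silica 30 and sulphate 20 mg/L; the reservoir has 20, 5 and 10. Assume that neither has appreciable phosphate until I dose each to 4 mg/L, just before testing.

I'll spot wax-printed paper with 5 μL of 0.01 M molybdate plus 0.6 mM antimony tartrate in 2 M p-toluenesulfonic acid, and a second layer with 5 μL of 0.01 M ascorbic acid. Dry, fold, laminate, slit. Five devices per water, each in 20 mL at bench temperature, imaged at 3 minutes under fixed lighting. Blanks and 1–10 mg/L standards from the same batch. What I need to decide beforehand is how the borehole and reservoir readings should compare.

The difference worth considering is silica, since silicate can also form a molybdenum blue. The borehole has about 0.5 mM and the reservoir about 0.08 mM, against roughly 0.04 mM phosphate, counting the dose as PO4. Any interference would push the borehole reading higher.

For that to happen, molybdosilicate must form and be reduced before imaging. It forms best in mildly acidic solution, whereas the dried 2 M acid makes the wetted zone strongly acidic. The laminate keeps the reagents in the few microlitres that wick in, so the 20 mL sample does not dilute that acid away. Antimony speeds up the phosphate reaction, while silicate responds very slowly at this acidity and bench temperature. A roughly twelvefold molar excess should add little colour in 3 minutes.

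Calcium and sulphate at these levels will not interfere, and the acid overwhelms either water's buffering.

Both supplies should read about 4 mg/L against the batch standards and agree within the scatter of the five devices.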